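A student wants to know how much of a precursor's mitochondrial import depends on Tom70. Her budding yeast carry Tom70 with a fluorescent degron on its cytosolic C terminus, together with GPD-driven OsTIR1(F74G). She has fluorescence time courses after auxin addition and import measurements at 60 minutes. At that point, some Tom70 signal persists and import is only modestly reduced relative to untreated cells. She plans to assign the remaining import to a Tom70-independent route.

**Question 1. Can she make that assignment yet?**

She cannot, because surviving Tom70 could carry the import. Choosing GPD (TDH3) does not guarantee the deepest possible depletion. This very strong promoter can leave more target than the moderate ADH1 promoter, which already provides sufficient receptor. It can also increase degradation before auxin, weakening her untreated control. Both effects would make Tom70 seem less important than it is.

**Question 2. How should she obtain a trustworthy depletion?**

Above all, she should rebuild the strain with OsTIR1(F74G) under ADH1. She should use mIAA7 or AID*, which disturb resting levels less than mAID, and keep the degron cytosolic. She then treats growing cultures of the old and new strains with 0.5 µM adamantyl-auxin and samples at 0, 15, 30, 60, 90 and 120 minutes.

Calling the signal F(t), untagged background B and the tagged, receptor-free signal N, she finds basal loss from 1 − (F(0) − B)/(N − B). The surviving fraction is (F(t) − B)/(F(0) − B). Running both strains matters because the GPD penalty is known from very few proteins and does not affect them all.

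**Question 3. When is she ready to interpret import?**

She should first look up Tom70's abundance. Targets near the 80th to 90th percentile can lose about 90% within half an hour and over 95% within an hour, while the top 5% may take two hours or longer. In the former range, a plateau above 10% calls for comparing weak RNR1 with ADH1 before trying extra receptor or localisation signals. She picks the strain with least Tom70 at assay time and acceptable basal loss.

If basal loss remains troublesome, she can induce the receptor through GEM-GAL with 800 nM estradiol shortly before auxin. Simultaneous addition costs about an hour, and overnight induction increases basal loss. Import that persists after near-complete removal is much better evidence for another route.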